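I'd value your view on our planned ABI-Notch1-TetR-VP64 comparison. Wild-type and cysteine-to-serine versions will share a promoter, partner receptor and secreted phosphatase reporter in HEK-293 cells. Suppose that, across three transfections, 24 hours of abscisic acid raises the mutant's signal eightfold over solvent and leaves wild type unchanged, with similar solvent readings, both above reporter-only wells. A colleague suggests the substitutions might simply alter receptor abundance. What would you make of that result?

Let's call the solvent signal one unit. The mutant gains seven units with abscisic acid, while wild type gains perhaps less than 0.3, allowing roughly for noise. If output scales with receptor number, we need a gap of more than twentyfold for abundance alone to explain that. A two- or threefold difference would leave wild type clearly inducible. Nor is wild type hitting a reporter ceiling, since the same reporter goes eight times higher.

Can we use the matching baselines to prove equal abundance? Only if the ABI half supplies much of that background. If the shared partner and reporter supply 0.9 units, losing ABI entirely would barely show. So severe loss of wild-type protein remains possible.

With a shared promoter, such a large loss would itself point to a folding problem. ABI normally works in a reducing compartment, and as an ectodomain it passes through the oxidising endoplasmic reticulum, where stray disulfides could inactivate it or cause retention and degradation.

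We would therefore read this as a real rescue of ligand responsiveness, most likely through better folding, possibly with better surface delivery. An ordinary expression difference is unlikely to explain it. Before claiming greater activity per receptor, we should measure total and surface protein, include partner-plus-reporter wells, and titrate the mutant down to wild-type surface levels to see whether it still responds.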